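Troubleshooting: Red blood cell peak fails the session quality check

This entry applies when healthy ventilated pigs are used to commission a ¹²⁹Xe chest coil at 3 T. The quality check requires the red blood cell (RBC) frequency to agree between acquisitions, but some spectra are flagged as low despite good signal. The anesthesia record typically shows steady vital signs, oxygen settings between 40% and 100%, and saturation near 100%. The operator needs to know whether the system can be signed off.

The usual first move is to reshim and reset the gas reference, since steady saturation seems to rule out the blood. That reasoning comes from humans, whose RBC shift rises with saturation. The pig shift goes down with oxygenation and seems to continue down in fully saturated blood. Turning oxygen from 40% to 100% can lower it about 2 ppm on a sound system.

1. Examine the membrane peak first, and record the RBC-membrane separation beside both gas-referenced shifts. Equal movement points to the reference. A membrane peak steady to about 0.1 ppm, with separation closing from around 12 to 10 ppm, points to the blood.
2. Refit the time-domain signal using Lorentzian gas and RBC components and a Voigt membrane component. Seed the fit from your averaged pig spectrum. Limits set around the human 218 ppm can shut out the true peak.
3. Work out the expected position from arterial oxygen pressure (PaO₂). Between about 180 and 390 mmHg, use 208.8 − 0.01 × (PaO₂ − 180) ppm. Over that span, also allow for roughly 10 Hz of RBC broadening and a 20% higher RBC-to-membrane ratio.
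4. Confirm the cause by stepping through low, intermediate and high oxygen, then back to baseline. Give each setting about 20 minutes, use identical inflation, take a blood gas just before acquiring, and withhold gadolinium.
5. Fit shift against those pressures, trying a − b × ln(PaO₂) if the trend bends. Judge the coil against this curve, or repeat the check at matched PaO₂.
6. For localized spectra, compare each lobe with itself. If you also predict PaO₂ from spectra, keep linewidth and its interaction with shift only when they help in animals excluded from fitting.

The figures above are provisional, so base acceptance limits on your own measurements. They do not extend to other species or diseased lungs, and regional oxygen mapping is unvalidated.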